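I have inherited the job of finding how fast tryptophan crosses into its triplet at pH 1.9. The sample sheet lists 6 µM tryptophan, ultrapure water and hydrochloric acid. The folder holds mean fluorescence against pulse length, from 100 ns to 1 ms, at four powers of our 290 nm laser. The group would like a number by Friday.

What worries me is that nothing here helps shuttle protons. Excitation apparently shifts tryptophan toward its brighter, deprotonated carboxyl form, giving a rise at 0.5–10 µs that covers the triplet decay. Fitting these files would therefore mislead me.

Exchange at this pH runs at about 0.8 µs⁻¹, plus 0.8 µs⁻¹ per millimolar HEPES. Using 40 mM makes it some forty times faster than triplet decay, although HEPES normally buffers near neutrality. I'll weigh 0.477 g per 50 mL, titrate before topping up, and rerecord, checking at full power that the shape settles as HEPES approaches 40 mM.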